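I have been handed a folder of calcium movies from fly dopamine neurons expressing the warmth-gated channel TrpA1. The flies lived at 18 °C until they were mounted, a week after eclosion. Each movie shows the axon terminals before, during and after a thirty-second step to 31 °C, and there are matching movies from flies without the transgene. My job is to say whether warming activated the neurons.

Can I trust terminals here? They can mislead after a channel has been active for days, when calcium may recover although spiking has not. I would then want spike counts against injected current. But these flies lived at 18 °C, where TrpA1 is essentially closed, so there was no prolonged drive to compensate for.

I will analyse the movies as usual. I will correct motion, calculate terminal ΔF/F against the period before warming, and compare one mean per fly with the equally warmed controls. A larger rise will support activation.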